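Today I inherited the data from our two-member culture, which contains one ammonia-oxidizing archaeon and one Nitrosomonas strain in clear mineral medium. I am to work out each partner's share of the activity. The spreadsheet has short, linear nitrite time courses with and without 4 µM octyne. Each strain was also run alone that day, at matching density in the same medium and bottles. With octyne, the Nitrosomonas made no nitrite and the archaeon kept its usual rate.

I will divide the mixed culture's nitrite production rate under octyne by its control rate to get the archaeal share, and assign the remainder to Nitrosomonas. That ratio would exaggerate the archaeal part if bacteria stayed partly active, which can happen in sediment even with repeated dosing. Here the single-strain bottles show that this dose stops this bacterium and spares the archaeon under the same conditions. I have no residual bacterial activity to estimate, so I can finish the ordinary calculation and attach the replicate uncertainty.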